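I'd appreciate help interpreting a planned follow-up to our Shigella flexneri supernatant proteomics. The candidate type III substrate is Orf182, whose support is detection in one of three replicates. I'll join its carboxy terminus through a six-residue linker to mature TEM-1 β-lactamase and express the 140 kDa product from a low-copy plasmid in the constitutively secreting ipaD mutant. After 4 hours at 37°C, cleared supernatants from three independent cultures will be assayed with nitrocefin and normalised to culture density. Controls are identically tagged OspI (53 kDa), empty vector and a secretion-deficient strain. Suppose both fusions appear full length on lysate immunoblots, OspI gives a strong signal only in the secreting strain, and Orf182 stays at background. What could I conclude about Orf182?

The first difference I see between Orf182 and its positive control is size, 140 versus 53 kDa. Could the tag make it too big to export? Type III substrates pass through the needle unfolded, so length is a weak barrier, and some natural substrates are larger than this fusion. Orf182 alone is already about 110 kDa. Resistance to unfolding matters more, and OspI shows that the same TEM-1 domain can unfold, pass through and regain activity. The carboxy-terminal tag also leaves the expected amino-terminal secretion signal free.

I also wonder whether equal export would give equal signal. A much scarcer or less active fusion could escape detection, but yours is present at full length, and TEM-1 generally tolerates fusion partners. A severalfold difference would weaken a strong signal without erasing it. Nitrocefin on the lysate would readily confirm activity.

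I would conclude that Orf182 is not detectably secreted under conditions that support OspI export, and is probably not a type III substrate. Its single proteomic detection more likely reflects slight lysis or a misidentification. Very weak or condition-dependent secretion remains possible, but the fusion's size is no good reason to discount the negative result.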